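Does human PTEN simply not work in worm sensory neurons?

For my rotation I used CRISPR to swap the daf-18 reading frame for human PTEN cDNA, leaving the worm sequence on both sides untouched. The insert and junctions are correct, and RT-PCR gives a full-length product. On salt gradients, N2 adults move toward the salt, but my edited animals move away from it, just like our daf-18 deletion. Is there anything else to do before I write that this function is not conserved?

Data like yours can arise even when the human protein is able to do the job. PTEN cDNA placed between the daf-18 promoter and daf-18 3′ UTR can be transcribed yet behave as a null, although one copy in a different layout restores salt attraction toward normal. Too little protein is a plausible, unproven cause, and neither sequencing nor RT-PCR would reveal it. Rebuild before drawing your conclusion.

1. Assemble the locus as daf-18 promoter, GFP::T2A, in-frame PTEN with its stop codon, and unc-54 3′ UTR. Follow this with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. This step matters most. Copy everything, because the evidence covers only this gene and the UTR's effect has not been separated from the other features.

2. Cut just after the start codon, with homology arms of about 500 bp flanking the worm reading frame. Leave the cassette in. Expression begins on integration, and the marker helps with crosses.

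3. Use the same guide and arms to make a null that omits PTEN.

4. Test wild type, null and reference PTEN on the same day. Form a gradient overnight from a 50 mM NaCl plug, then run 100–200 adults per plate for 40 minutes. Score (A−B)/(A+B), where A and B are the counts in the salt and control zones. Each plate is one replicate. Partial rescue is usable if the distance from the null comfortably exceeds plate variation.

5. If rescue still fails, overexpress the cDNA in the relevant neurons from an extrachromosomal array. Rescue there points back to the knock-in's expression design. If a human protein cannot work with worm partners, edit conserved residues in the worm gene instead.

6. Once rescue works, build any variants identically and compare them with the reference strain. Include inactive G129E, which should resemble the null.

This design is unsuitable if native 3′ UTR regulation is essential or is your subject.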